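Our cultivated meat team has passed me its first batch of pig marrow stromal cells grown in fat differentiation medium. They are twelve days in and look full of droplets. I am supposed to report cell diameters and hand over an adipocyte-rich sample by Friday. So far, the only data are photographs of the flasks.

I can't tell from appearance whether these will float. Human marrow adipocytes grown in culture can, yet even large six-day OP9 adipocytes tend to pellet, and the reason is unknown. Guessing for pig cells could waste the batch. I'll reserve an unspun sample, spin gently, and retain top and bottom while checking each for nucleated, fatty cells and comparing counts and sizes with the reserve. A floating layer gets collected and washed. If the adipocytes settle, or the team wants a set diameter range, I'll separate them gently by size.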